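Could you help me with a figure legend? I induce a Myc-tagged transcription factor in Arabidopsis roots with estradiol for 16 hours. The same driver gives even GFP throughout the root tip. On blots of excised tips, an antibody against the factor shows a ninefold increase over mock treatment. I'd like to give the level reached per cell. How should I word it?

Call it a tissue average until you have stained the factor itself. Even with uniform GFP, another protein can accumulate in just a few cells, which a blot would conceal. Whether yours does is unknown.

Immunostain mock and induced tips at the same dose and 16 hours, counterstaining nuclei to include every cell. If all cells rise together, write ninefold per cell. Otherwise, count the fraction f exceeding a threshold set from mock roots. Report f and the responders' fold change, 1 + 8/f, which assumes comparable cell sizes and baselines, with the remainder unchanged.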